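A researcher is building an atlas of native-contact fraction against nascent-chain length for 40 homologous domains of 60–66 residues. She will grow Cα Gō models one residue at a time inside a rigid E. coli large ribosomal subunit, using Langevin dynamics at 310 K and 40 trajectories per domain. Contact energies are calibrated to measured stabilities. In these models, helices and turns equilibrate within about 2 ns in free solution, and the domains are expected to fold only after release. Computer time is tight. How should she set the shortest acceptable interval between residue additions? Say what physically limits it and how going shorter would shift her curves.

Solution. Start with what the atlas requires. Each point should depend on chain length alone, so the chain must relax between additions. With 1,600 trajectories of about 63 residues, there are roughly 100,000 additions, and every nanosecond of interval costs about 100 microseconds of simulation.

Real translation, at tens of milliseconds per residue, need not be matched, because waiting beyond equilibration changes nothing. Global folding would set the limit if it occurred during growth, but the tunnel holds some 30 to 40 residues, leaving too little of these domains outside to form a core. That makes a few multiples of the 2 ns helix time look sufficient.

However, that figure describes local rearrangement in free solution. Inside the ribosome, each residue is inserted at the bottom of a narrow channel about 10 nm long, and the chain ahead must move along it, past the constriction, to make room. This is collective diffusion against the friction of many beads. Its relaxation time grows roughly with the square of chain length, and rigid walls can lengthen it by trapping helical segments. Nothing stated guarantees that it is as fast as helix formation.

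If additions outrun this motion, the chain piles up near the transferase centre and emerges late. The direction of the error depends on what a compressed chain does. Its residues lie closer together than they would after relaxing, and a Gō potential attracts native partners whenever they approach. Crowding can therefore create contacts that a slowly grown chain would lack. Whether this outweighs the reduced time for forming structure is a finding from computational experiments, and could not be settled by argument. Fast growth tends to make the curves read too high, and about 10 ns per residue can already be too short where escape takes around 100 ns. The evidence is narrow, with crowding only the inferred cause, and her threshold will probably depend on friction and geometry.

She should set the interval by outward transport, using the escape time of a released chain as a first guess. For a representative domain, she should compare mean contact fraction at each length with a run ten times slower, and use the shortest interval that matches. Going below it risks an atlas showing spurious early structure, which averaging 40 equally crowded trajectories would not remove.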